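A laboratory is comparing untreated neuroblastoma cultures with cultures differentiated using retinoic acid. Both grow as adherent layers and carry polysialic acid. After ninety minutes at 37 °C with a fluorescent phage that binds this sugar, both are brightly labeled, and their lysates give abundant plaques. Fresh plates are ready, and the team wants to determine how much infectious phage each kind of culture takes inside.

Question 1. Why would an acid rinse or protease digestion fall short?

Either can leave external phage that is then counted as internal. Acid may remove it incompletely while distorting the cells, and proteases destroy only part of its infectivity. A difference in binding could then pass for a difference in uptake.

Question 2. What should the team do instead?

They should outcompete the cellular receptor with 1 mg/mL soluble polysialic acid in medium, using three fresh changes of five minutes each at 37 °C. After five PBS washes, they should briefly trypsinize, pellet and wash the cells twice. One set spends an hour at room temperature in 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, while a matched set skips lysis. Internal phage equals the lysed titer minus the unlysed titer.

Question 3. How will they know it worked?

The unlysed titer should be comparatively small, surface fluorescence should vanish while vesicles remain, and free phage should survive the lysis buffer. These checks matter because the method has been tested only narrowly.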